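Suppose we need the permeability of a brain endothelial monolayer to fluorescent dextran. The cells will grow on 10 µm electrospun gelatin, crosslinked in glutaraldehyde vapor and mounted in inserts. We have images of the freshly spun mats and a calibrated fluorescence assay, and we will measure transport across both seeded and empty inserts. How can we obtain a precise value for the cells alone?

Every such measurement includes a membrane that met water vapor while it was being crosslinked. Resistances in series add, so 1/P(cells) = 1/P(seeded) − 1/P(empty), where P is permeability. If moisture fuses the gelatin, both terms on the right grow, and their difference can vanish into variation between inserts.

We therefore need open pores. Cutting back the crosslinking sacrifices durability, so something else should take up the water. That material must also carry the delicate sheet during mounting and then disappear.

Polyvinylpyrrolidone (PVP) absorbs water and stays soluble after glutaraldehyde exposure. Hence, electrospin 175 µm of it, add the gelatin, and seal both over 25% glutaraldehyde for 90 minutes in a hood. One might predict clogging as the PVP softens, but it settles into an underlying film while the gelatin fibers keep their dimensions. Clamp dry, dissolve the film, quench with 2 M glycine for four hours, and wash. Prepare seeded and empty inserts identically.

The moisture argument remains an inference. Check the benefit by comparing fiber widths and P(empty) with those of gelatin crosslinked alone.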